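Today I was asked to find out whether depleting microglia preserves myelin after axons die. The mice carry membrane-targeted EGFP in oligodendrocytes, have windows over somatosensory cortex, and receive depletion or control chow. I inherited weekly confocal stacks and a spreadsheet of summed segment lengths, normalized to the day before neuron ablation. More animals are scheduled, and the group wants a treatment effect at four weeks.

Before comparing diets, I need to know what those sums leave out. Axonless sheaths can persist as bright patches with faint membrane between them, which confocal may record as empty space. If depletion changes how faint that membrane gets, I could mistake a brightness effect for preservation. Normalizing cannot rescue me, because the dimming begins after baseline.

I will therefore image the upcoming animals by two-photon at 920 nm throughout. I will choose power, averaging, and threshold using sheaths whose axons are already gone, then apply those settings to both diets. Each suspected gap gets a slice-by-slice look at high contrast. Patches and their faint connections count together, and I subtract only retracted ends and blank stretches beyond the conventional 1.5 µm or so. The outcome to compare is 100 × week-four length / baseline length.

The inherited numbers are probably minimums. Support for this bias is only qualitative, so I will scan some affected and healthy sheaths in both modes at one sitting to estimate it, remembering that two-photon can also overlook membrane.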